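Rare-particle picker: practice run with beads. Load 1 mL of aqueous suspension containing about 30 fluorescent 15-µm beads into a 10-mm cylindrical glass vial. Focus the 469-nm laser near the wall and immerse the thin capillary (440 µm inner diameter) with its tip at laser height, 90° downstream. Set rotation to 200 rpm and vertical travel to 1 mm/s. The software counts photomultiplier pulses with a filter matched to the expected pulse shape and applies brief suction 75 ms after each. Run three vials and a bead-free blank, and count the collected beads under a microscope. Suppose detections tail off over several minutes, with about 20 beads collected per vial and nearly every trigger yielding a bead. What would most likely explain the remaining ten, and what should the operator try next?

I'll start with timing: 200 rpm gives 300 ms per turn, so 75 ms matches a quarter turn. Since nearly every trigger yields a bead, suction and tubing lose little, and the missing beads mostly never trigger.

Could the stationary capillary distort their passage through the focus? It does create a wake, but liquid travels three quarters of a turn before reaching the laser again. The reliable captures suggest that speeds and paths remain predictable, and a bead missed once gets further chances. Mild stirring probably helps by bringing interior beads into the scanned zone.

The water, however, also lets beads sink. Assuming polystyrene, I estimate roughly 6 µm/s, or 2 to 4 mm in five to ten minutes, in a column about 13 mm deep. That could deposit 15 to 30% on the floor, close to the shortfall. Rotation supplies only about 0.2 g at the wall, so it does little to drive interior beads outward.

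The glass and loading tip can also retain beads, especially without surfactant, and settled beads have time to stick. Bleaching seems unlikely with such brief laser crossings.

I think most of the remaining ten are outside the scanned zone, chiefly settled or stuck on the glass. Once detections fade, the operator should inspect the vial bottom by fluorescence, resuspend and rescan, expecting a fresh burst of detections. If beads stay attached, I would add about 0.01% Tween 20 and precoat the vial and tip. Counting the beads actually loaded will confirm how many are missing.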